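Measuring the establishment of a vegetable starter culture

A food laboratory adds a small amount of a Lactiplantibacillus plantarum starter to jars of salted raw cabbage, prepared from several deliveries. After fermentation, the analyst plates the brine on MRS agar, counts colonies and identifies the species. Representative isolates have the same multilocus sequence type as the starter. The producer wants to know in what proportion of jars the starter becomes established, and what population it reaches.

These results show that L. plantarum of that sequence type is present, but leave its origin unconfirmed. Raw cabbage brings its own lactic acid bacteria, and distinct strains can be identical at the few conserved genes used for sequence typing. A native strain may also crowd out the starter. Every jar could then pass the test although none yields the added organism.

The essential remedy is to identify colonies at finer resolution, against both the starter and the native population.

First, culture every cabbage delivery before adding starter, and save the isolates. Results from one delivery do not carry over to another. Set aside lots containing the species, or analyze them separately.

Second, ferment uninoculated jars from each lot, using separate utensils. These reveal native strains too scarce for the initial screen.

Third, compare colonies from each jar with the starter stock and native isolates, using whole genomes or a validated strain-specific marker. Verify that the assay separates them and that control jars are negative for the starter.

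Fourth, choose the number of colonies deliberately. A random sample of n misses a strain at frequency f with probability (1 − f)^n. For a strain forming one fifth of the population, 14 colonies give about 95% detection. Selective plating reaches lower frequencies, provided native strains are shown not to grow on the medium.

Finally, report the proportion of jars with confirmed starter. Its population is the total plate count multiplied by the fraction of typed colonies that match. Mismatches grouped by delivery suggest a source in the cabbage, and failure in those lots does not show that the same dose would fail in others.

This reasoning extends limited observations of staphylococci in mice and is not a validated food protocol. Typing isolates from control jars shows whether shared sequence types occur locally. The precautions matter less with sterile substrates or a uniquely marked starter.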